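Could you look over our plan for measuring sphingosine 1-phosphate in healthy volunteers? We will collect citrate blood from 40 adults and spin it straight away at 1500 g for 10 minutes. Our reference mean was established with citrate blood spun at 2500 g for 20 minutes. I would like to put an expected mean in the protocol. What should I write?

Count residual platelets before choosing a number. Your spin can remove their large S1P contribution, but success varies inexplicably between laboratories. Platelet-rich plasma will read much higher.

If both preparations prove platelet-poor, predict slightly below the reference, provisionally 0.9 times it. Harder spinning need not keep lowering S1P: 20 minutes at 2000 g or above can raise it, possibly through release from packed erythrocytes.

Findings differ among labs, so replace that guess by splitting fresh draws between protocols and multiplying the reference mean by exp(mean(ln(new/reference))).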